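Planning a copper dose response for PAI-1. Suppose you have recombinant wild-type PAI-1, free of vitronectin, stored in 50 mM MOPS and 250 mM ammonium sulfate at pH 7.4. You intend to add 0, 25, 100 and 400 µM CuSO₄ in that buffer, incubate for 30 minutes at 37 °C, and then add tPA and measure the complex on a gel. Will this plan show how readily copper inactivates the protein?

No, because this much ammonium sulfate suppresses copper inactivation, for reasons that remain unknown. Halving the activity takes more than 1 mM total copper at 250 mM salt, against roughly 150 µM at 100 mM, so your protein would look resistant.

Make the challenge buffer 50 mM MOPS with 100 mM ammonium sulfate, counting the salt that arrives with the stock. Include zero and 5–1000 µM CuSO₄, and restore pH 7.4 with NaOH, since copper lowers it. Incubate 4 µM PAI-1 for exactly 30 minutes at 37 °C, add equimolar tPA, and quantify the complex. Subtract background and divide by the incubated copper-free control, which will itself lose about a quarter of its activity.

Sensitivity probably returns after dilution, but it may not do so at once. Check 0, 20, 150 and 1000 µM copper in storage buffer and in diluted material, at matched pH and protein concentration. If neither responds, look for carried-over chelators. If only the diluted material responds, try diluting just before each challenge.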